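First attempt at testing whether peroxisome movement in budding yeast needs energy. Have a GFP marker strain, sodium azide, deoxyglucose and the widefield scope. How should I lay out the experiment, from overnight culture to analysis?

I'd compare untreated cells with azide plus deoxyglucose, then wash the drugs out. Recovery is the key control, since dead cells stop moving too.

Grow an overnight culture in synthetic complete medium with 2% glucose at 30 °C, dilute to OD600 0.1, and image at about 0.5. Coat glass-bottom chambers with 1 mg/mL concanavalin A for 10 minutes, rinse, and let cells settle for 10 minutes before washing off loose ones.

Record a baseline, then wash three times into glucose-free medium containing 10 mM azide and 20 mM deoxyglucose. Leave glucose out because it competes with deoxyglucose and fuels fermentation. Keep the washes the same every day, since washing can change how strongly azide acts. Image after 15 to 20 minutes, wash back into glucose medium, and image again 30 minutes later. Give a control well identical washes with glucose medium, and keep the pH matched. Azide is very toxic, so keep it away from acid and collect the waste.

With a 100x oil objective, start with one plane, 100 ms exposures and two frames per second for a minute, using the dimmest light that gives clear spots. If they keep leaving focus, use short z-stacks. Take five to ten fresh fields per condition, with a brightfield image of each, aiming for 50 cells on each of three days. Also film formaldehyde-fixed cells to see how much apparent motion is just noise.

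Track in Fiji with TrackMate, starting with a 0.5 µm spot diameter and 1 µm linking distance, and keep settings constant. Compare mean squared displacement at a fixed lag, such as five seconds, and the fraction of tracks making directed runs, treating each day as one replicate. Many peroxisomes are anchored at the cortex, so favor small-budded cells, where transport is easiest to catch.

A reversible drop is consistent with energy dependence, but the treatment can also acidify and stiffen the cytoplasm, slowing even passive motion. To test for actin-based transport specifically, follow up with 200 µM latrunculin A against a DMSO control.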